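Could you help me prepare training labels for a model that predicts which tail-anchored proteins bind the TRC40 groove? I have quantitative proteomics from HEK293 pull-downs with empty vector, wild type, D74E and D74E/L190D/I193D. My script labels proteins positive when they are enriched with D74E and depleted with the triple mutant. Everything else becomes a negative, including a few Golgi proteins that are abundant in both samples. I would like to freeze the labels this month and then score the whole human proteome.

Hold back those Golgi proteins before you train. L190D/I193D can change what the groove accepts, so your negatives may include real clients. The model would then learn the mutant's preferences and could wrongly penalize histidine across the proteome. I would rebuild the labels as follows.

1. Read every transmembrane segment and flag central histidines. Golgin-84, CASP and giantin share this feature and stay with the aspartate mutant, possibly because its negative patch accommodates them. Do not extend the flag to lysine or arginine, which are untested. Also record mean Kyte–Doolittle hydropathy, where about 2.05 or higher favors trapping, with exceptions.

2. Repeat your panel with D74E/L190K/I193K added. This is the most valuable new sample. Immunoprecipitate from ultracentrifuged cytosol, leaving out detergent and crosslinker.

3. Divide client intensity by bait intensity, then divide by the same ratio for D74E. Keep increases as well as decreases. Blot the doubtful cases, since even an ordinary client can look borderline by mass spectrometry.

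4. Label trapped proteins lost with aspartates as ordinary groove binders. Label those kept with aspartates but lost with lysines as probable charge-sensitive groove binders. Proteins kept with both may bind another way, perhaps as chaperone substrates, so leave them out of binary training.

5. Stain representatives of each class. Trapped clients should become diffuse, and digitonin washout will show whether they are cytosolic.

6. Deplete TRC40 and WRB together and store client levels in a separate column. Stable levels despite trapping suggest backup routes, while a fall without trapping may be indirect or reflect scarce precursor. Never infer binding labels from this column. Sec61β can do without the pathway, yet its trapping requires the groove.

The histidine evidence comes only from related golgins with overexpressed bait, so mutate that residue before treating it as causal. Describe the model's output as predicted binding, because co-purification does not establish a targeting intermediate.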